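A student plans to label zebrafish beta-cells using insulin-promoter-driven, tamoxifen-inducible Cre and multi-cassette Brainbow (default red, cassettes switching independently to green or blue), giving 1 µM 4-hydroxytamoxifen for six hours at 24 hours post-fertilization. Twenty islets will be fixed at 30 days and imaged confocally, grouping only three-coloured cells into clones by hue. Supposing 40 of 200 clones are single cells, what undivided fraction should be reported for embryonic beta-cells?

Let's start with what we are counting. Each clone stands for one labelled embryonic beta-cell, so our denominator is 200 founders, however many descendants they made. We then need to check whether anything else could create or erase a single-cell clone.

First we have the Cre itself, which sits in beta-cells all month and might recombine without inducer. A late event would give us a lone coloured cell that looks like an undivided founder. But a three-coloured cell needs one cassette switched to green and another to blue, with some red remaining. Occasional leak would mostly give two-coloured cells, which we exclude. To halve our estimate, we would need about 22 false singletons, roughly one per islet, and that much leak should come with plenty of two-coloured cells in vehicle-treated siblings. It is easy to check at 30 days and unlikely to dominate.

Next we have the hydroxytamoxifen, which is lipophilic and can linger in yolk after washing. That could stretch the labelling window somewhat, but it will not sustain induction for weeks. Its effects on oestrogen signalling, and any effects of the dilute solvent, are also unlikely to arrest beta-cells for a month after six hours at 1 µM.

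Finally, fixation and imaging depth can dim the three proteins unequally, potentially splitting a clone into apparent singletons. However, fixation acts similarly on cells within one small islet, and sisters usually lie close together at similar depths. With only about ten clones to distinguish per islet, we should expect occasional misassignments rather than dozens.

So we report 40/200, or about 20%, of the traced embryonic beta-cells as having remained undivided through 30 days. We should specify that this refers to three-coloured founders whose lineages survived to fixation, and is not the fraction of all beta-cells in the 30-day islet.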